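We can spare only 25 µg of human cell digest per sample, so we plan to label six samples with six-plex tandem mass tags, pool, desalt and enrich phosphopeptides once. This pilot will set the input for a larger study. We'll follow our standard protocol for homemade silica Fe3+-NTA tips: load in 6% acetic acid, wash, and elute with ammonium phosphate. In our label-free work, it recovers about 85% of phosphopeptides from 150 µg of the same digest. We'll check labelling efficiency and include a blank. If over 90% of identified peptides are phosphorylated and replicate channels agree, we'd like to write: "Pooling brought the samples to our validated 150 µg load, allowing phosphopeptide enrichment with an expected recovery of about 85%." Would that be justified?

Six samples of 25 µg do give 150 µg, so the nominal load matches, apart from handling losses. Desalting should remove most buffer and spent reagent, and the labelling check covers incomplete reaction.

The 85% figure, however, was obtained with unlabelled peptides. Tagging adds a bulky group containing a basic amine to each N-terminus and lysine, changing hydrophobicity and potentially the interactions that govern capture and release. The phosphate remains available to bind iron, but it does not follow that tagged peptides will survive the same loading, washing and elution equally well. Recovery could be appreciably lower, and matching the mass does not settle this.

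Would the proposed checks reveal that? Finding that over 90% of identified peptides are phosphorylated measures selectivity, and an eluate can be very pure after most phosphopeptides have been lost. The channels share one tip and are chemically equivalent, so they would suffer the same losses and still agree. The blank reports only background. Every check could thus pass at 30% recovery as easily as at 85%, and the larger study's input would then rest on the wrong number.

The sentence would therefore not be justified. For now, write: "Samples were pooled to a nominal 150 µg and enriched using a protocol validated for unlabelled peptides; recovery of tagged phosphopeptides was not determined." Before fixing the larger study's input, measure that recovery within the pilot. Label two equal portions of a varied, heavy-isotope phosphopeptide standard with different tags, add one to the pool before enrichment and the other to the eluate, and use their reporter ratios to estimate recovery without spending extra digest.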